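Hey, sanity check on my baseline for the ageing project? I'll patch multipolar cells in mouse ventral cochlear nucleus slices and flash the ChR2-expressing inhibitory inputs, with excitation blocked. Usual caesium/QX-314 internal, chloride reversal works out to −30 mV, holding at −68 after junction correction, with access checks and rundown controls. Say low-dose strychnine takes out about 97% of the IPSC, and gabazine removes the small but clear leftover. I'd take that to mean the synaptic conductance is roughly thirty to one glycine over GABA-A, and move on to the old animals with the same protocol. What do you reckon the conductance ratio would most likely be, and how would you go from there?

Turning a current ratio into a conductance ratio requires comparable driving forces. Has that been established here? The only support is a calculated chloride reversal, and a recording at −68 mV alone cannot distinguish a small conductance from a small driving force.

Theory would suggest similar reversals, and it took experiments, so far limited, to indicate otherwise. In multipolar cells, glycinergic currents can reverse near −50 mV and GABA-A currents near −65 mV, despite a calculated value around −30. Your holding potential could thus hide most of the GABA component. The true ratio is probably severalfold below thirty to one, perhaps ten to one or less. Findings vary among laboratories, so this needs checking in your preparation.

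Redo the baseline with a current-voltage relation in every cell. Step from about −105 to +15 mV in randomized 10 mV increments, flashing about 600 ms into each 800 ms step. Repeat in strychnine, then add gabazine to confirm complete block. Subtract the baseline current, average over a fixed response window, and correct the voltages for junction potential and residual series resistance. Control minus strychnine gives the glycine curve, and the remainder gives the GABA-A curve. Their zero crossings are the reversals, and their slopes at −60 mV give the conductance ratio.

Take that protocol to the old animals, since a reversal that shifted with age could otherwise pass for a change in receptor balance.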